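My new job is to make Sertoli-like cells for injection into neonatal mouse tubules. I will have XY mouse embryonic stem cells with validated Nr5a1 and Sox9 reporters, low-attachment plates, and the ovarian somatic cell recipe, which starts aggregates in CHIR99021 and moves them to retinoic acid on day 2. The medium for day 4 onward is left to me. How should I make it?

Recognising live cells for sorting is the obvious worry, and the two reporters answer it.

More troubling is that I am borrowing the opening of a recipe meant for the opposite fate. An early instruction may keep acting once its source is gone, so that later cues meet cells that are already biased. The WNT activation from CHIR99021 may do that here, though nobody has proved it. Left unmodified, the recipe will give me Foxl2-high cells with little Amh, and hardly anything worth injecting.

Embryology tempts me to remove BMP4, which is pro-ovarian there. Yet it belongs to this induction medium, and WNT inhibition alone is enough to yield functional Sertoli-like cells. So the early steps stay, and on day 4 I will give 20 μM IWR1, 20 ng/mL BMP4 and 2 ng/mL FGF9, in medium with 10% KnockOut Serum Replacement. I will collect Nr5a1-high, Sox9-high, PDGFRα-negative cells around day 8.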